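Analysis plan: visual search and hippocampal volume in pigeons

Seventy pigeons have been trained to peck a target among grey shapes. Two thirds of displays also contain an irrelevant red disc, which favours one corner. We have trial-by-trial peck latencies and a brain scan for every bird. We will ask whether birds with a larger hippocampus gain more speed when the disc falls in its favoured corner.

Individuals who lose more time to a distractor have more to regain, so this gain partly reflects capture. We will measure capture as other-corner minus no-disc latency, reserving separate other-corner trials for it, and correlate gain with volume before and after partialling it out.

Because a few extreme birds could create apparent reliability, we will recompute split-half reliability and both correlations without bivariate outliers, identified by robust distances on odd-versus-even scores. Only an association surviving both checks will be attributed to learning. Neither problem is established in pigeons, so we will report every version.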